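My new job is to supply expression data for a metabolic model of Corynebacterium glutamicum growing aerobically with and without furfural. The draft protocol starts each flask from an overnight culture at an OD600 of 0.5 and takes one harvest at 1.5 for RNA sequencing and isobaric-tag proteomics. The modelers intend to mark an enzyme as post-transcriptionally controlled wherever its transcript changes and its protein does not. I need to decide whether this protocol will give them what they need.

I will start with the arithmetic. Doublings equal log2(1.5/0.5), or about 1.6, and the inherited share of biomass is 0.5/1.5, or a third. The RNA will describe the last few minutes, but most proteins are lost only as growth dilutes them, so the proteome will partly describe the overnights.

In anaerobic, ethanol-producing E. coli, aromatic inhibitors raise some transcripts at this stage with hardly any protein difference. Untreated cells express those genes more strongly in stationary phase, and my money is on the control having carried the proteins in. With my organism, stressor and aeration, that is something to watch for and test. Here is what I need to do.

1. I will freeze some of both inocula, which costs almost nothing.
2. I will keep the early harvest, since it reads current transcripts perfectly well.
3. I will add a harvest beyond fivefold growth, meaning above OD 2.5, and aim for 4. The cutoff is approximate, and I must note whether either culture has changed growth phase.
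4. I will look at abundance alongside ratios. A protein that is plentiful in both flasks is a different case from one that is scarce in both.
5. Isobaric tags shrink ratios, so I will standardize RNA and protein log ratios separately, subtracting each set's mean and dividing by its standard deviation.
6. If mismatches appear, I will run a targeted assay for one or two of those proteins in the inocula. Then I will compare their RNA and protein at the early harvest in cultures seeded from overnights and from precultures kept in prolonged exponential growth.

I will switch precultures only if the control overnight is loaded with the proteins and exponential seeding removes the gap. The modelers will get early mismatches labeled as transcript changes without a detectable protein difference at 1.6 doublings. I will reserve their post-transcriptional flag for gaps that inoculum levels, compression and a delayed protein response cannot explain.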